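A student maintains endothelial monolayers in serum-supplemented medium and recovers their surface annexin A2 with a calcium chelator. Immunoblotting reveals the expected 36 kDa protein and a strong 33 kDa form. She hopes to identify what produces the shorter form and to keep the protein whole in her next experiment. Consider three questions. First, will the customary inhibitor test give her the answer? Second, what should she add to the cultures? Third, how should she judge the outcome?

1. The customary test blocks plasmin alone, which misleads because a chymotrypsin-like activity, probably serum-derived, can produce most of the band. Their fragments nearly comigrate, so persistence does not exclude plasmin.
2. She should add 30 µM fresh chymostatin with 0.66 µM α2-antiplasmin from the beginning, since inhibiting one enzyme leaves the other active. Untreated and single-inhibitor wells belong alongside.
3. With a C-terminal antibody, shifted or sharpened fragments suggest remaining cleavage, while almost pure 36 kDa signal means success. These controls matter because the evidence comes from only one endothelial line.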